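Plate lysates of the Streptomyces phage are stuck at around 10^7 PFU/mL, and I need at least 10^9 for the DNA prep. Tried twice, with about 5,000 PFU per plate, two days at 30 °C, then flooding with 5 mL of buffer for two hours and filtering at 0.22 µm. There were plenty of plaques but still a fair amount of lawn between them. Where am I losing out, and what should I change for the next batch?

You are most likely starting with too little phage. With that much lawn left, the plaques stopped growing before they met, and Streptomyces becomes less susceptible as the mycelium matures.

1. Set up plates with 10^4, 3 × 10^4, 10^5 and 5 × 10^5 PFU, using fresh spores and your usual calcium and magnesium. Harvest those with only a lacy web of lawn, because plates that clear very early can yield less.
2. Improve recovery by soaking for four hours with gentle rocking, or overnight at 4 °C. If you use an overlay, scrape it into the buffer as well.
3. Spin at about 5,000 × g for ten minutes, then use a 0.45 µm PES filter, since mycelial debris clogs membranes and traps phage. Avoid chloroform unless you have tested it, as some Streptomyces phages are sensitive.

Titer one harvest before and after filtering. A large drop points to the filter, whereas two low counts point to growth or elution. In that case, also compare harvests at 24 and 48 hours, and try flooding with nutrient broth containing your usual salts.

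If you stall near 10^8 PFU/mL, pool about 50 mL from a dozen plates and precipitate overnight at 4 °C with 10% PEG 8000 and 1 M NaCl. Spin at 10,000 × g for 20 minutes and resuspend in 1 mL, which should clear your target.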